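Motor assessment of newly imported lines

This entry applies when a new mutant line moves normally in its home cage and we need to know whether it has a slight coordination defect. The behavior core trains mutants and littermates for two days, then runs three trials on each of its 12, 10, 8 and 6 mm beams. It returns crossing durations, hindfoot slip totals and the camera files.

1. Assign each trial a category while blinded. Record "walk" for steps on top without belly contact, "crawl" for belly dragging or side clasping, and "fail" for falls, jumps or rescues. This matters most, because crawling can take about as long as walking and make an affected mouse look normal.

2. Compute walked/attempted for each animal on each beam. Retain failures, since dropping them flatters the worst performers.

3. Count the animals with at least two walks out of three, and compare genotypes by Fisher's exact test at 0.0125 per beam. Test all four, as defects may show solely at intermediate sizes or solely at the smallest.

4. Tabulate duration and slips over the central 70 cm by category. Analyzing walks alone can remove the most affected mice.

5. Check weight, wire hanging and ladder gait, because crawling can have other causes.

6. Compare crawl and walk durations at equal diameter. Masking is documented in just one line, and experience elsewhere varies.

7. Write "no impairment detected" only if style, failures, slips and durations all match on challenging beams.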